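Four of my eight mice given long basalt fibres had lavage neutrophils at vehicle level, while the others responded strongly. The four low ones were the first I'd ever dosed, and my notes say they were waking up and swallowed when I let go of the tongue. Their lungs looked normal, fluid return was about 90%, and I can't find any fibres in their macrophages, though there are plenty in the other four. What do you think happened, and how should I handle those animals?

Those four almost certainly swallowed the dose. Aspiration depends on the mouse staying anaesthetised with its tongue held forward until it has inhaled the liquid, and yours were waking and swallowed on release. The absent fibres support that, while 90% fluid return makes poor lavage unlikely.

I would handle them as follows.

1. Check delivery in all eight in the same way. Have someone score coded slides for fibres in a few hundred macrophages each, using phase contrast or darkfield because glassy fibres can be faint. If you kept lung tissue, examine sections or a digest too, since long fibres can lodge beyond the reach of lavage.

2. Exclude the four as dosing failures if that confirms little or no delivery. Base this on your dosing notes and the missing fibres, rather than the neutrophil counts, and don't move them into the vehicle group. Any mouse with a substantial lung burden should stay in.

3. Report the exclusions, stating that the criterion was set afterwards. Show all eight points with the failures marked, and give the analysis with and without them.

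4. Replace them if four responders are too few for your comparison. Include concurrent vehicle controls and account for the experimental day in the analysis.

Before the next run, practise on a few mice under terminal anaesthesia, as your protocol allows, with about 50 µL of Evans blue. Open them straight away and look for dye in the lungs and none in the stomach.

For dosing, induce one mouse at a time with 3 to 4% isoflurane until breathing is slow and regular and the toe pinch reflex has gone. Have the freshly mixed dose ready in the pipette beforehand. Hold the tongue out, place the liquid at its base, briefly cover the nostrils, and keep hold of the tongue until the liquid has disappeared and several more breaths have followed. If the mouse stirs before dosing, re-anaesthetise it. Alternate the groups, and write down your exclusion rule in advance.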